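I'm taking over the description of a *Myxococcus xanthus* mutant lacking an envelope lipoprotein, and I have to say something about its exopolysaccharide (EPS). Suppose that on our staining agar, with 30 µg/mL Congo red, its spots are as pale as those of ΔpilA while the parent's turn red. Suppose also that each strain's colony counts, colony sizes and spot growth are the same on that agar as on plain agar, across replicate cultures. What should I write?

An envelope mutant on Congo red makes me think of ΔmrtX. That strain is inhibited more than its parent at 20–30 µg/mL, even though calcofluor white and trypan blue show nothing wrong with its EPS. The danger there is that someone sees a spot that grew badly and concludes that it made little polysaccharide.

That mistake requires the dye to impair growth. In the case I'm considering, the mutant forms as many colonies with dye as without, they reach the same size, and the spots themselves grow normally. The parent is equally untroubled, and all of this applies at the very concentration used for staining. Inhibition therefore can't account for the pallor, and I have no reason to switch dyes.

I can read the plate in the ordinary way. The parent shows what normal binding looks like, ΔpilA shows an EPS-negative spot, and my mutant matches the latter. The stain is qualitative, so I won't attach a percentage. I'll write that Congo red staining indicates reduced EPS in the mutant.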